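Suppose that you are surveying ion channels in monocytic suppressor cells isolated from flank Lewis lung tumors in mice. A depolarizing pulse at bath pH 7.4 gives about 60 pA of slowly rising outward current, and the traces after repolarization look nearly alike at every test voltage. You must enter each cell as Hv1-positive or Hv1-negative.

A quick "negative" would mistake an unreadable tail for an absent channel. Hv1 currents in these cells often stay below 100 pA, apparently too low for trustworthy reversal measurements.

First try short and 500 ms prepulses on a few cells, with and without ClGBI. If no clear, drug-sensitive tail emerges, score cells as follows.

1. Deliver a two-second ramp from −60 to +150 mV every 10–15 seconds.
2. Correct each trace separately by extending and subtracting a straight line fitted from −60 to −30 mV. Average two or three readings near +145 mV.
3. Perfuse pH 6.4, 6.2 and 5.7, then restore 7.4. The current should dwindle and recover.
4. Check with steps that threshold starts near −15 mV and climbs about 40 mV per unit of acidification.
5. Add 200 µM ClGBI at the end, and look for a loss of around 75%.

Block is insufficient by itself. Enter a cell as positive when it also shows pH-dependent gating, and mark its proton selectivity as not determined.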